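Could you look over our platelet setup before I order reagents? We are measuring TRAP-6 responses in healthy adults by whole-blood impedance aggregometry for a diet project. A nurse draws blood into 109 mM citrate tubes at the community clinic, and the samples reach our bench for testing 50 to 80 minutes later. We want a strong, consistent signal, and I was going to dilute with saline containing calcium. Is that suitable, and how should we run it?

Match the diluent to the age of the blood when it is tested. Yours is 50 to 80 minutes old, so go ahead with 154 mM NaCl containing 3 mM CaCl₂.

Calcium becomes a concern when citrated blood is run about five minutes after collection. The TRAP response with calcium is then roughly a third below its rested level, while the response with plain saline is already full, so saline appears to give more signal. Your samples are well past that stage by the time they arrive. They fall within the preferred window of 30 to 120 minutes, where replacing some of the calcium bound by citrate increases aggregation as you would expect.

For each test, mix 300 µL of warm diluent with 300 µL of blood and incubate for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6, giving 32 µM, and record the area under the curve for six minutes. Log the draw and test times, and keep the same tubes and diluent throughout the project. You can order the reagents as planned.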